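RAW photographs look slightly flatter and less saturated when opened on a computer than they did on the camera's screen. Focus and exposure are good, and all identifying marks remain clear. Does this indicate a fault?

No, that's normal. The camera's screen shows a JPEG preview with contrast, saturation and sharpening already applied, while your computer software renders the RAW data with its own, often flatter, defaults. Nothing has been lost, and with good focus, exposure and clear marks, your photographs are fine for identification.

If you prefer the camera's look, choose a camera-matching profile in your RAW editor or open the files in the manufacturer's software. Saving that as an import preset keeps the whole collection consistent. Go easy on extra contrast, which can hide faint marks in highlights and shadows, and keep the RAW originals when you export copies for matching.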